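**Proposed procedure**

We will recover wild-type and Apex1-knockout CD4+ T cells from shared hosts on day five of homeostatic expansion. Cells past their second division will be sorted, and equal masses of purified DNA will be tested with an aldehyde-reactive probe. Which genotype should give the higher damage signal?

**Review**

Damage readouts can invert when a perturbation disables the machinery producing them. Oxidants, likewise, can understate bacterial promoter activity, probably by harming the reporter enzyme. Apex1 loss can dim the bright γH2A.X of cycling T cells despite rising lesions and apoptosis, probably through reduced incision and replication. Laboratories differ on this, so anyone using that stain should check.

That reversal requires living cells to generate the signal. Your probe reacts chemically with abasic sites in purified DNA, so the straightforward prediction holds.

1. Run the usual standards and blanks.
2. Express results as abasic sites per million base pairs.
3. Expect the knockout to be higher, and read the excess as unrepaired damage.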